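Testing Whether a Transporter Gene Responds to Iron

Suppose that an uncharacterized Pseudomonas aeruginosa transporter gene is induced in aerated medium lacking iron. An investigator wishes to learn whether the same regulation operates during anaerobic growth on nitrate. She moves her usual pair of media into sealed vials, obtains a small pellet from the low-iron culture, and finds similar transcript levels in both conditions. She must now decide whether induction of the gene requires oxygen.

A flat transcript is informative only if known iron-starvation genes have responded in the same sample. During nitrate respiration, leaving iron out almost halts growth yet scarcely moves PrrF or pvdS. Adding calprotectin, a protein that binds Fe(II), to complete medium allows growth and can raise both by well over tenfold. It probably leaves enough iron within reach to support a response, although this is unproven. More severe depletion is unlikely to help.

The gene should be retested as follows.

1. Make one defined medium for both arms, with 10 mM nitrate, 5 µM Fe(II), 6 µM zinc, 0.3 µM manganese, 0.1 µM copper and 0.1 µM nickel. Add 1 mM calcium so that the protein binds metals tightly.
2. Exchange calprotectin into 20 mM Tris, 100 mM NaCl, pH 8.0. Divide its A280 in a 1 cm cell by 18,450 to obtain heterodimer molarity.
3. Bring the test arm to 10 µM calprotectin, and add the same volume of buffer to the control.
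4. Inoculate to OD600 0.05 with cells grown in metal-replete medium, using acid-washed, stoppered glass vials purged of oxygen.
5. Collect RNA after about 8 hours at 37°C.
6. Verify continued growth and induction of PrrF, feoB and phuR. Confirm anaerobiosis by elevated nirS or hemN against an aerobic culture.

Total cellular iron is a poor guide, since it can fall without a response and hold steady during one. Pyoverdine, pvdA and antR also mislead under these conditions. Because calprotectin captures zinc, manganese and nickel as well, monitor znuA and mntH2 and allow that the transporter could be responding to another metal.

Support for this procedure comes chiefly from one strain and medium, and findings elsewhere are mixed. Check it locally with 0, 10 and 20 µM protein, adopting the smallest dose that induces PrrF while viable counts still climb.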